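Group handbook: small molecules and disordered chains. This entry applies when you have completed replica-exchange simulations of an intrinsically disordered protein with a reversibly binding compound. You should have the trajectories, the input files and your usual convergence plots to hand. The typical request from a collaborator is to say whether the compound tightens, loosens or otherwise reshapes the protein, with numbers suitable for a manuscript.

1. **Simulate the protein on its own.** Copy the force field, box and temperature ladder, and run for a similar time. This apo run matters more than anything below. The compound's run cannot replace it, as its unbound frames may be swollen by about 1 Å in radius of gyration (Rg) while every convergence plot looks fine. That alone can pass for compaction. With no apo run, describe the bound–unbound difference and make no claim about the compound's effect.

2. **Sort the unscaled replica.** Mark frames as bound when any protein and compound heavy atoms are within about 6 Å. Use this replica because the others sample altered energy functions.

3. **Subtract apo.** Quote ΔRg = Rg(bound) − Rg(apo), with uncertainty √(σ₁² + σ₂²) from the two blocking errors. Blocking allows for correlation between frames. If ΔRg lies within its uncertainty, report no detectable change in average size. Repeat with all frames to get the overall effect at the concentration simulated.

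4. **Audit the unbound frames.** State how far their mean lies from apo. At equilibrium in a large box they should agree, so disagreement points to limited sampling or lingering influence of the compound. A mismatch similar to the bound–unbound gap disqualifies that gap as evidence of compaction. Few systems have been checked, and yours may differ in amount or direction, so test persistence with independent runs.

5. **Map size against helicity if the protein forms transient helices.** An average can hold steady while compact helical states gain weight. Compute Sα = Σ(1 − x⁸)/(1 − x¹²) across six-residue windows, taking x as RMSD from an ideal helix divided by 0.8 Å. Plot F = −RT ln P(Rg, Sα) separately for apo and bound frames.

6. **Count the compact helical state.** Put the Sα boundary just above apo's main minimum and the Rg boundary around the compact basin. Compare populations with errors, then nudge both boundaries, because a credible shift should not hinge on their placement. Label the result a prediction of the force field unless experiments confirm it.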